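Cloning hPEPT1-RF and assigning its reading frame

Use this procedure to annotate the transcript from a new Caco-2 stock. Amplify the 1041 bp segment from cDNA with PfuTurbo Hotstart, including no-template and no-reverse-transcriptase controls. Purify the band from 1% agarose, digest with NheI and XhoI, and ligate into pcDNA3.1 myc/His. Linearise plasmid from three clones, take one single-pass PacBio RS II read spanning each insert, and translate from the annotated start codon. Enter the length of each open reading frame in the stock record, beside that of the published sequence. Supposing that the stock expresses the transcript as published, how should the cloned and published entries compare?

Suppose your record ends up showing a new reading frame, despite clean controls and a band of the right size. Those checks exclude contamination and genomic template, but they cannot see a single-base insertion or deletion, so we need to ask where one could enter.

Amplification and cloning are unlikely sources. Pfu proofreads, and its occasional errors, like those of reverse transcriptase, are mostly substitutions. Across 1041 bp, a frameshift should be uncommon in one clone and very unlikely in all three.

The sequencing is a different matter. A single-pass RS II read has an error rate of roughly 10 to 15%, dominated by insertions and deletions. That means roughly 100 to 150 errors per insert, when one indel is enough to change the frame. The first will typically come within about ten codons of the start, after which translation wanders between frames until it meets a stop. PacBio's high accuracy comes from combining repeated passes, and your three separately translated reads get none of that benefit.

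Even if the stock expresses exactly the published transcript, you should therefore expect the three entries to disagree with the published length and with each other, most likely being much shorter. The plasmids themselves will probably be correct, and the discrepancies would not indicate a variant. Before entering any lengths, Sanger sequence each insert from both directions, or obtain circular consensus reads with many passes. Those verified sequences should give the published reading frame and length.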